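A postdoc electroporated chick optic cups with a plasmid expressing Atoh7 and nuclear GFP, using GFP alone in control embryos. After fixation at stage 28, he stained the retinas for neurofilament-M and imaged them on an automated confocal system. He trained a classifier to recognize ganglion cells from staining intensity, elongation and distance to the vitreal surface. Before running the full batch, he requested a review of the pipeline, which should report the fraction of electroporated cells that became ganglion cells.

Rebuild the classifier around Islet1-positive, Prox1-negative nuclei, and screen out cholinergic amacrine cells. None of its present inputs establishes identity. Precursors of all retinal neuron classes pass through a phase of neurofilament-M and RA4 expression, while migrating amacrine and horizontal precursors can share a ganglion cell's shape and location. The software would reproduce that confusion, reporting extra neurogenesis of any kind as extra ganglion cells.

1. Keep the groups at the same stage, and sample electroporated patches at a matched distance within 50–600 µm of the optic nerve head, using 10 µm sections.
2. Stain new slides with mouse anti-Islet1 (initially 1:50), rabbit anti-Prox1 (1:5,000) and DAPI, preserving the GFP channel.
3. Acquire thin optical planes and segment nuclei across the full tissue depth, with the shape and position filters turned off.
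4. Accept GFP-positive nuclei that contain Islet1 and lack Prox1, which removes horizontal cells.
5. Reject any surrounded by choline acetyltransferase signal. Stage 28 falls on day 6, when cholinergic amacrine cells may begin satisfying step 4. If channels are scarce, cross-check neighboring sections with Brn3a, remembering that it can miss some ganglion cells.
6. For each embryo, divide the accepted nuclei by all GFP-positive nuclei.
7. Validate with both plasmids. Islet1 should be absent from AP2α-positive cells and mostly coincide with Hu C/D, although neither test rules out cholinergic cells. Where both antibodies are mouse, develop Islet1 at around 1:5,000 with tyramide before staining conventionally for the second, and confirm that the standard secondary cannot reveal Islet1 at that dilution.

Present the fractions as estimates, since the supporting evidence is chiefly qualitative marker overlap. For harvests on day 7 or later, Islet1 and Hu C/D lose specificity, so validate a narrower marker such as Brn3a before reusing the pipeline.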